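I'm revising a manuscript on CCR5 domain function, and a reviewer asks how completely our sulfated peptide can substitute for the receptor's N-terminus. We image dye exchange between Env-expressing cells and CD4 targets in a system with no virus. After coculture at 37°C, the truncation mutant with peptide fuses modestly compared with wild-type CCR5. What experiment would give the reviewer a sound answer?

Fusion in these images appears to be limited by a slow step, engagement of the mutant receptor, which cannot begin until peptide is bound. Your modest signal may reflect Env inactivating before that step completes.

Give the cells a fusion-free assembly period with peptide there from the first minute, starting at 200 μM. Supplying it toward the end throws away the advantage. Make this period as warm as arrest allows, testing with peptide present. That means roughly 27°C for the mutant, which would engage poorly at the 18°C wild type needs. After two hours, shift both lines to 37°C for two hours, retaining the peptide.

For each condition, divide fused cells by the total of fused cells and unfused targets adjoining effectors. Subtract the mutant's no-peptide fraction from its with-peptide fraction, divide by the wild-type fraction, and multiply by 100.

Verify arrest with saturating gp41 inhibitor just before the shift, match receptor expression, and extend assembly until rescue stops rising. Generality across Envs is uncertain, so show your original schedule and late addition alongside. Tell the reviewer that this measures attainable rescue rather than efficiency at body temperature.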